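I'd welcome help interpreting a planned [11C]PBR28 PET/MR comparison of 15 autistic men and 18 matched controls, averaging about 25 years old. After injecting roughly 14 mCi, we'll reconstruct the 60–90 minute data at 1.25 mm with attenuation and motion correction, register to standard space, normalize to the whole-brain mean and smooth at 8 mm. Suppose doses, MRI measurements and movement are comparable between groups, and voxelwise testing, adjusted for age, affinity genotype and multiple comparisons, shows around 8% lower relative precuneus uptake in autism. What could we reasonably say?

Your tracer first passes through blood, where some binds proteins and cells, some enters peripheral organs, and much is metabolized. Differences there mostly scale delivery to the whole brain, so normalization largely removes them. In tissue, the counts combine TSPO-bound tracer with free and nonspecifically bound tracer and a little radiometabolite. Regional blood flow could contribute, but by 60–90 minutes uptake depends substantially on retention, so a flow explanation would probably require a difference well above 8%.

Next, scanner blur and your 8 mm smoothing move some precuneus counts into neighbouring white matter and CSF, regardless of the 1.25 mm voxels. Thinner cortex would lose more and mimic lower binding. However, an 8% deficit would require roughly a tenth or more less local grey matter, which should be evident on MRI. With comparable anatomy and movement, blurring should affect both groups similarly.

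Finally, you divide by the whole-brain mean, discarding any global difference. An unchanged precuneus would look 8% lower if whole-brain uptake were about 9% higher in autism. Your data cannot exclude that, but it only limits claims about absolute binding, and the regional redistribution would still be real.

You could reasonably say that these young autistic men show about 8% lower precuneus [11C]PBR28 uptake relative to whole brain, consistent with lower relative TSPO availability and unlikely to reflect partial volume effects. Absolute binding would require arterial input modelling, and because several cell types express TSPO, the finding alone would not establish fewer microglia or less inflammation.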